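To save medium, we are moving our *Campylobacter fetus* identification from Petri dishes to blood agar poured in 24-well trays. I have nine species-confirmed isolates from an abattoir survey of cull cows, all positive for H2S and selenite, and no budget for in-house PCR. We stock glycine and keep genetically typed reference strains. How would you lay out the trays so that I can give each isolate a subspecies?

Most people would give each isolate one 1% glycine well and call any growth subsp. *fetus*. That can mislabel *venerealis* biovar intermedius, which shares your positive reactions and tolerates up to 1.1%.

Instead, fill the six columns with 0, 1.0, 1.1, 1.2, 1.3 and 1.5% final glycine, allowing two rows per isolate and equal inocula. Assign presumptive *fetus* only where clear growth continues beyond 1.1%, and refer the rest for genetic typing. This layout is unvalidated, so first confirm that your *fetus* reference crosses that line while viable classical *venerealis* and intermedius references do not.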